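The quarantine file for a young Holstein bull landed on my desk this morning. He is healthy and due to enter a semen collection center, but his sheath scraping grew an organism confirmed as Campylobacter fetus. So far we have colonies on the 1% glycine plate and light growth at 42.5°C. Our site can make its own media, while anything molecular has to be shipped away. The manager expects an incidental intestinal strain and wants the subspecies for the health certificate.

What would actually distinguish an intestinal strain from the venereal one? The 42.5°C result won't, because that trait is unreliable. Nor will the glycine plate we used. The traditional rule reads it as subsp. *fetus*, yet *venerealis*, including biovar intermedius, can keep growing up to 1.1%. The deciding observation is growth at a higher concentration, and nobody has looked for it.

With a certificate at stake, I'll ship a subculture today. I'll request ISCfe1, which points to *venerealis*, and *tcyB*, which intermedius keeps and classical strains have lost. Either marker occasionally misleads, in which case a genome phylogeny can decide. Meanwhile, the manager gets "*C. fetus*, subspecies undetermined; *venerealis* not excluded".

Here is what I can do while we wait.

1. I'll have six media made, at 0, 1.0, 1.1, 1.2, 1.3 and 1.5% w/v glycine. The weights must match the finished volume with blood, as the closest levels differ by just 1 g/L.
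2. I'll adjust the culture to McFarland 1, seed two plates per level and allow about 72 hours at 36–37°C under microaerobic conditions.
3. I'll treat our genetically verified *fetus*, intermedius and classical *venerealis* strains identically. These levels are unvalidated and the dividing line is not firmly established. Unless all three grow at zero and only *fetus* gets beyond 1.1%, I won't interpret the batch.
4. I'll write down the last level with unmistakable growth.
5. I'll set up selenite reduction and H2S in cysteine medium.

If both reactions are positive, glycine decides: growth beyond 1.1% suggests *fetus*, and stopping at or below it suggests intermedius. If both are negative and growth stops by 1.1%, that suggests classical *venerealis*. Weak endpoints or mixed findings need another run. My update will list every level tested and stay presumptive until the genetics arrive.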